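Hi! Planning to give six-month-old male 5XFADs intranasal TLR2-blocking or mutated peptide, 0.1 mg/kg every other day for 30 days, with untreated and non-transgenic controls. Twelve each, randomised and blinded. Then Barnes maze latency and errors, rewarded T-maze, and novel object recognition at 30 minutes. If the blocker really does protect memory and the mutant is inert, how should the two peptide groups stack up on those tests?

All three tasks require movement, so altered activity could masquerade as altered memory. To explain a difference between the peptide groups, however, the blocker would have to change movement enough to affect choices as well as speed. At about seven months, 5XFAD mice are generally mobile enough for these tasks, with marked motor impairment tending to come later. Barnes latency is the most vulnerable measure, whereas errors, T-maze accuracy and object preference depend much less on speed. Recording running speed and total object exploration should be sufficient to check this.

Repeated intranasal handling could also affect performance, but both peptide groups receive it equally, so it would mainly influence comparisons with untreated animals.

If the blocker protects memory and the mutant is inert, blocker-treated mice should show shorter Barnes latencies, fewer errors, more correct T-maze choices and a stronger preference for the novel object at 30 minutes. Mutant-treated mice should resemble untreated 5XFADs, while the blocker group should move towards the non-transgenic controls without necessarily matching them. Agreement across the accuracy measures, with similar speed and exploration, would support a real memory benefit.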